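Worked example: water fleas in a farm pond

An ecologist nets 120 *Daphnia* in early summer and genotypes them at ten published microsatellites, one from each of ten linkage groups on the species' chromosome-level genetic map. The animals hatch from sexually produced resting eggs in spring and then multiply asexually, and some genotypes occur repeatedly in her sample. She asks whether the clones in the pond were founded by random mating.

The detail that matters is that every marker belongs to its own linkage group. Published panels do not always offer this assurance. Markers developed without positional information may be nested or overlapping, and their shared inheritance then mimics clonality even after clone correction. Such panels must be reduced to one marker per overlapping group. Here the map places the ten markers on separate chromosomes, so all ten are retained and the standard procedure applies.

The statistic is the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k))

The sums run over all pairs of loci, and the variances and covariances refer to distances between individuals at loci j and k. For unlinked loci under random mating, r̄d should be close to zero.

1. Import the ten loci into poppr as diploid data and assign multilocus genotypes.
2. Plot the genotype accumulation curve with `genotype_curve`. A plateau indicates that the panel distinguishes the clones adequately.
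3. Create a second data set with `clonecorrect`, in which each genotype appears once.
4. Apply `ia` with `sample = 999` to both data sets. The permutations shuffle each locus independently, which is an appropriate model for these markers.
5. Report r̄d, the P value and the sample size for each, giving priority to the clone-corrected analysis.

Association in the full sample that disappears after correction is consistent with random mating followed by asexual multiplication, although the test has little power if few genotypes remain. Association that persists among distinct genotypes calls for a biological explanation. Prolonged clonal reproduction is one possibility, and a mixture of lineages or recent admixture is another. Where distinct lineages are evident and numbers permit, the test should be repeated within each. In either case, the ecologist can interpret the ten-locus result as it stands, since discarding markers would only lose information.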